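Any yeast biologist would suspect a weak wall in a mutant that bursts, succumbs to a wall-targeting drug and constantly signals wall stress. But a cell that cannot export glycerol shows all three signs, probably from excess pressure. None separates weakness from overload.

On dairy farms, feed mill invoices and interviews can give identical counts of antimicrobial users, while both overlook herds supplied by veterinarians. These are quite different mechanisms, but each produces agreement out of a shared blind spot.

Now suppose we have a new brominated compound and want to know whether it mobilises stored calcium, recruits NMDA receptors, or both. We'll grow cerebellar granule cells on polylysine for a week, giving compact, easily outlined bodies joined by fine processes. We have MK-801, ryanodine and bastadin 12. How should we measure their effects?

Whichever measurement we pick will serve every blocker, so its gaps will be common to all. Pick those convenient bodies, and our blocker results become the yeast symptoms, consistent with two explanations. Entry elsewhere becomes the unlisted farm supplier. Indeed, store blockade can erase a somatic rise, and MK-801 leave it intact, during substantial NMDA receptor influx, probably in the processes. We'd report one source where there are two.

So measure bodies, neurites and all cellular area separately, at several concentrations. Use 0.5 µM MK-801 for the receptors, and 200 µM ryanodine with 2.5 µM bastadin 12 for stores. Whenever MK-801 seems inactive, test it against ten-minute ⁴⁵Ca uptake, subtracting what the blocker does alone.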